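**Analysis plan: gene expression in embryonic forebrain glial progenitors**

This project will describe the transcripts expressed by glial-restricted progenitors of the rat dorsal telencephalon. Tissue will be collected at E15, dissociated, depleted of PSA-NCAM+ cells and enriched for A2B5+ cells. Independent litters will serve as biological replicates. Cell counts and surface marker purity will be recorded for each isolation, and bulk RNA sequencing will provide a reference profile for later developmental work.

Bulk profiles arise from the pooled RNA of every cell lysed. Close to 80% of this sorted population is expected to be postmitotic neurons, diluting progenitor transcripts four- to fivefold if RNA content per cell is similar. Because these neurons are themselves A2B5+/PSA-NCAM−, further sorting on those markers cannot remove them. We will rely on their weaker attachment and poorer survival in culture.

1. **Baseline.** We will stain each isolate for βIII-tubulin and calculate progenitor yield as total cells × negative fraction. Published evidence is limited, so our own counts will guide the work.
2. **Neuron removal.** This is the decisive step. Cells will grow at 37°C on fibronectin/laminin in DMEM/F12 with N2-type supplements and 10 ng/mL bFGF for seven days, with two passages and removal of unattached cells. Serum is excluded because it induces astrocytes. PDGF-AA will not replace bFGF, because neurons would persist while progenitors were lost.
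3. **Acceptance.** A sister culture must show zero βIII-tubulin+ cells among 300, giving a 95% upper bound near 1%. Failure will prompt another passage.
4. **Harvest.** Cultures will be rinsed and lysed at matched duration and passage number.
5. **Markers.** Cells should express A2B5, nestin and Sox2, without Olig2, PDGFRα, NG2, O4, CD44 or GFAP.
6. **Lineage.** Since those markers cannot exclude stem cells, parallel cultures will differentiate for six days. PDGF-AA at 1 ng/mL with T3 and T4 at 45–50 nM each should give GalC+ oligodendrocytes, and 2% fetal bovine serum should give GFAP+ astrocytes. NT-3 at 10 ng/mL with 100 nM retinoic acid should produce neurons only from unsorted controls.
7. **Reporting.** Samples will be labeled culture-expanded, as transcriptome stability is untested. Differences from fresh isolates will be treated as a mixture of culture effects and neuron loss. Claims about the embryo would require a separately piloted approach, such as single-cell sequencing.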